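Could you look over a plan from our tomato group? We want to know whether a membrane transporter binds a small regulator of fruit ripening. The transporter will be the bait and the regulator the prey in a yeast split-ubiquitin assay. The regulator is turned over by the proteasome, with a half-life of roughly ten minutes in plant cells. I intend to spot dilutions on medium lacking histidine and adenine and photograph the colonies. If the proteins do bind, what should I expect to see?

Plan to retest any negative on plates containing MG-132, DMSO and SDS, because a real interaction could leave your standard plates blank. That happens with yeast Tco89 and the unstable prey Rts3 in strain NMY51. They give a signal with this mixture and none on ordinary plates, probably because the prey is otherwise degraded. Your regulator may behave differently in yeast, so the steps below also check whether the recipe suits it.

1. Prepare selective and growth-control SD agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. The known benefit comes from the complete mixture, so start with it unchanged.
2. Prepare both media plain, and again with only DMSO and SDS.
3. Spot matched dilutions of the test pair, the transporter with a negative control prey, and a positive control on all three sets.
4. Incubate for three days at 30°C. Confirm that the cells grow on the growth-control plates before scoring selection.
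5. Immunoblot both fusions from each condition, with equal loading, and see whether the regulator accumulates with the full mixture.

If your pair grows clearly on plain selective plates and the controls behave, accept that signal and stay with plain plates. If it grows specifically and only on the full mixture, and the regulator's level rises, you have support for an interaction masked by degradation, although other drug effects remain possible.

Growth with DMSO and SDS alone, but not on plain plates, points to those additives. Growth of the negative control under selection points to background. If the regulator does not accumulate, a new signal suggests some other action of the drug, and a blank plate leaves the binding question open.

Order the inhibitor now, and keep the regulator on your candidate list until you have read the three plate sets alongside the blot.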